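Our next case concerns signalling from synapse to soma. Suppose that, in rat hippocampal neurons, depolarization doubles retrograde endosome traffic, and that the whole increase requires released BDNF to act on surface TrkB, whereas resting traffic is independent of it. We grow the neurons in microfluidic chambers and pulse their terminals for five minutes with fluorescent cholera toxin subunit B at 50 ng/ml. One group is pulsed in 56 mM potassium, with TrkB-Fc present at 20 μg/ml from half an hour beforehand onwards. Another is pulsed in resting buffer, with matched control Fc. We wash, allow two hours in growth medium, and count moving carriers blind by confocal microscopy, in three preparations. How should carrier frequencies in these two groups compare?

Let's start with what TrkB-Fc relies on. A soluble scavenger works best against BDNF added to medium, where it meets the ligand before the cells do. Here BDNF is released right beside its receptor, so we should ask whether the dose and access are sufficient.

At 20 μg/ml we have very roughly 100 nM of a dimer that binds BDNF with nanomolar or better affinity. That is far more than these terminals could release into the compartment. Our axons also lie exposed in a thin culture, so half an hour is ample for the protein to reach them, and it stays present afterwards. Some BDNF could bind TrkB before being captured, but to preserve most of the doubling, that escaping fraction would have to drive a nearly full response. With this excess, a small residual effect is much more plausible.

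Could potassium increase our count simply by loading more toxin? We have supposed that the whole increase needs BDNF acting on surface TrkB, so no independent route remains, and resting traffic is untouched by the scavenger.

We should therefore expect about equal carrier frequencies in the two groups, a ratio near one, with both at the resting level.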